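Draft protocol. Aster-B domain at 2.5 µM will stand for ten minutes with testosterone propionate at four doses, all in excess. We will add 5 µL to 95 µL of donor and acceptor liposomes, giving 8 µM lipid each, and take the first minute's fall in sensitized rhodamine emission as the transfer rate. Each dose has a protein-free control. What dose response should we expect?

Comments. Any dye exchange caused by the steroid itself is covered by your protein-free controls. Notice, though, that binding is established in one environment and measured in another. When the new surroundings can absorb a ligand, its hold on a protein may fade as you watch.

Here the liposomes probably take up steroid from the saturated domain. Expect a nearly flat stretch that lengthens with dose, followed by fast transfer. Your first minute could therefore show almost total inhibition, although the overall effect is partial. Letting steroid meet the liposomes first nearly eliminates the delay, and still gives incomplete inhibition. Revise as follows.

1. Incubate steroid with liposomes for two minutes, then add protein to 125 nM.
2. Run your original order alongside, matching solvent and final concentrations.
3. Read every ten seconds for ten minutes, continuing if traces are flat or accelerating.
4. Calculate inhibition from lag-free initial slopes, minus protein-free slopes. For S-shaped traces, report lag and steepest slope separately.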